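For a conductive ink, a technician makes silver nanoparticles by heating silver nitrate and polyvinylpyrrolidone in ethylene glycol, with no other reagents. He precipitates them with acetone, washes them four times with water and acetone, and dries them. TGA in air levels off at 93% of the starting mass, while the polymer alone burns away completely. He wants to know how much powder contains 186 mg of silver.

1. What would most people try first?

They would take the final plateau as the silver fraction and divide the target mass by it.

2. When does that mislead, and does it here?

After borohydride reduction, acetone can precipitate sodium borate, which persists through washing and heating and inflates the residue. Here ethylene glycol is the reductant, and no reagent contains boron or sodium. Borate cannot form, so the ordinary reading holds.

3. How much should he weigh?

The polymer leaves no ash, so the powder is 93% silver. He should weigh 186 / 0.93 = 200 mg.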